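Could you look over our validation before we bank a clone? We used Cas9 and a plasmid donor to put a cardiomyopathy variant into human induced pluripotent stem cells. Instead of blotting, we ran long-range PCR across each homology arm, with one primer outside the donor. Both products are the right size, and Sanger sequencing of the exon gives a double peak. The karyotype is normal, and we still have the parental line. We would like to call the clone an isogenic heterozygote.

Count the copies before you label the vials. Your PCRs establish that the edited sequence has the right neighbours as far as the primers. A larger tandem duplication, holding one edited and one unedited copy, preserves those junctions and can be far too small for karyotyping. It gives a double peak too.

Since you cannot breed away the other chromosome, use droplet digital PCR:

1. Choose an amplicon beside the variant that is identical in edited and unedited DNA, plus a stable two-copy reference.
2. Measure the clone and parent in replicate. Divide the clone's target/reference ratio by the parent's, then double it.
3. Count normal and variant molecules with discriminating probes.

Two copies at 1:1 support your description. Three copies, with twice as much normal as variant, mean that an extra normal copy is present. Your chromatogram cannot reliably separate those ratios.

If you find three, the simplest remedy is to test another clone. Keeping this one would require genome sequencing to define the extra segment, including any other genes within it, followed by transcript and protein analysis.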